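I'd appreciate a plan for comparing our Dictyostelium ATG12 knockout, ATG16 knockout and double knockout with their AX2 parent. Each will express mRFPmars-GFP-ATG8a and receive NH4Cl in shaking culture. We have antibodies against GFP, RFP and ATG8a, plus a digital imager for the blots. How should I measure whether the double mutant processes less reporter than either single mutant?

Your bands arise when the reporter loses ATG8a while RFP and GFP remain attached to each other. This probably happens in autolysosomes, though cleavage outside them or during extraction is still possible. Free GFP stays below detection, so the customary assay would hide the differences between your strains. Build the comparison around attached RFP-GFP, which all three mutants produce less of than AX2.

Expose the four cultures in parallel to 100 mM NH4Cl for two hours, repeat for another two, and lyse. Image everything between 20 and 100 kDa. Uncut reporter should sit near 70 kDa and react with all your antibodies. The product should sit near 54 kDa and react with anti-GFP and anti-RFP only.

Using the GFP signal, divide the product by the sum of product and uncut reporter. Treat this as a provisional relative index, since it lacks validation. Watch for unequal reporter expression, and remember that these mutants also have lower proteasomal activity.

Repeat with independent cultures, and rank the strains by RFP-GFP against AX2 on each blot.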